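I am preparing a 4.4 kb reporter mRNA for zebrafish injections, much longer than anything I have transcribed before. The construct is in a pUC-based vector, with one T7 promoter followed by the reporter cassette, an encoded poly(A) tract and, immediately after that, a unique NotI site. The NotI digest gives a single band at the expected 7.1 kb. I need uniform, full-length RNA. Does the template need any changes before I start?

Your NotI site sits directly after the poly(A) tract, so the polymerase runs off before it enters the backbone. You can use the template as it is.

Long T7 transcripts from pUC vectors become a concern when they extend through the replication origin, where about half the polymerases can terminate. Your linear DNA still carries that origin, but outside the transcribed stretch, where it has no effect on the product. A length of 4.4 kb is no reason in itself to reclone.

Clean up the digest and set up a small reaction with your usual capping method, following the kit's directions for long transcripts. Use RNase-free reagents throughout. Treat the product with DNase, purify it, and run it on a denaturing agarose gel beside an RNA ladder. You are looking for one dominant band near 4.4 kb with little smearing below it. If you see that, scale up, measure the concentration, and freeze single-use aliquots at −80 °C for your injections.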